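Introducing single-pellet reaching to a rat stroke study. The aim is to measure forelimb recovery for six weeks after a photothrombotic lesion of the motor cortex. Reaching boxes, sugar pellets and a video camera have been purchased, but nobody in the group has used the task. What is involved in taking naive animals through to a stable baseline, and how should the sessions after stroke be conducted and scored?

Allow about four weeks to reach baseline. Handle the rats for a week, offer pellets in the home cage, and restrict food to maintain about 90% of free-feeding weight, with ethical approval and allowance for growth.

After two days of box habituation, move 45 mg pellets progressively beyond tongue range, to about 1.5 to 2 cm from the slot. Identify the preferred paw over 20 reaches, then use the opposite well. Drop a pellet at the back between trials so the rat resets its stance. Give 20 to 25 trials daily, five days a week, until success holds around 50% or better, within ten percentage points over three sessions. Train about 20% extra animals, as some never learn.

Lesion the cortex opposite the preferred paw and balance groups on baseline. Feed freely around surgery, then test at day 7 and weekly, using 20 pellets, a ten-minute limit and consistent restriction. Keep exposure equal, because practice acts as rehabilitation.

Film from the front and side, ideally at 120 frames per second, and score blind. Success means grasping the pellet and bringing it to the mouth without dropping or dragging it. Report total success, first-attempt success and attempts per pellet, recording refusals separately. Rate a few reaches on Whishaw's movement scale to distinguish compensation from recovery. If rats switch paws, a light bracelet on the good forelimb discourages it.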